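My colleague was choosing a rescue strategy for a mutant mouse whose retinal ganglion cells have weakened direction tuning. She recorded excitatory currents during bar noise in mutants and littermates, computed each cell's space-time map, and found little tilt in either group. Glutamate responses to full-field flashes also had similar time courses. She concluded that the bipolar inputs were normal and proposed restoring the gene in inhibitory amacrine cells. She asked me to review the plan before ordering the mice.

Her data argue against altered input kinetics, but they do not clear the excitatory pathway. Inputs with identical time courses can produce almost as much selectivity through differences in size, orientation or surround. The electrode blends those shapes, and a full-field flash cannot measure them. The mutant could have lost a spatial gradient without either test revealing it.

I recommended making individual input maps the deciding experiment.

First, she should establish each cell's preferred direction and image release across its dendrites in both genotypes. Regions must be small, since combined terminals look artificially broad. Any site that is itself direction tuned needs characterizing with motion.

Next, she should present independent black or white bars, 20 µm wide and perpendicular to the preferred axis. Pilot responses should set the update interval within 20–200 ms, and recording should last until both halves of the data agree. Additional orientations will reveal elongation.

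Onset-aligned averages in 20 ms bins then give each site's kinetics at the center, its half-maximum width at peak time, and its surround strength, reach and delay at the flanks. She should compare each property's slope along the axis between genotypes, accounting for cell and animal.

Flashes and moving bars help interpret those slopes. Toward the preferred exit, she should look for faster inputs, long axes rotating into line with motion, or larger fields with longer motion responses but unchanged flash responses. Surrounds may trend in either direction.

Finally, she should sum the fitted inputs and predict withheld motion responses at several speeds, scoring ΣR(θ)cos(θ)/ΣR(θ) for peak response R at angle θ from preferred. If equalizing one property in the littermate model reproduces the deficit, that property becomes a rescue candidate.

This check matters because the spatial mechanisms rest on simulations. Inhibition can be a stronger source of tuning and is invisible to glutamate imaging, so she should also record inhibitory currents before ordering.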